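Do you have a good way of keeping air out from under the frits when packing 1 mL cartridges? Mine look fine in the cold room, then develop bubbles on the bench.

Pack them at room temperature with degassed buffer. Cold liquid holds more dissolved air, which comes out as it warms, so your packing is probably fine.

Let the slurry and buffers warm up first, then degas under vacuum for 10 to 15 minutes. Wet the frits in ethanol to expel trapped air and rinse them well with buffer. Seat the bottom frit in a partly filled barrel, add the slurry, and slide the top frit down through standing buffer without compressing the bed. Keep liquid above it and cap both ends.

After cold storage, let the cartridges warm while capped, then flush with degassed buffer. For existing bubbles, tap the barrel while gently pushing buffer up from the outlet with a syringe. Repack if the bed has cracked.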